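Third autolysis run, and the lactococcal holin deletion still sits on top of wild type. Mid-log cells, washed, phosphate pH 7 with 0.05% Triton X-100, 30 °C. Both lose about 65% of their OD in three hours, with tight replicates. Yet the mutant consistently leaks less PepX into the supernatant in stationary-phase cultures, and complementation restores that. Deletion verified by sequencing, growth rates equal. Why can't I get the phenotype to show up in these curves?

The Triton is probably doing the holin's job. It permeabilises the membrane and unleashes autolysins, chiefly AcmA, in both strains. Mid-log cells may also express little holin. Your complemented PepX result is the better evidence.

- Repeat with and without Triton at both 30 and 37 °C. Detergent-free 37 °C is the main comparison, since plain buffer at 30 °C can give too little lysis to separate strains.
- That may not reveal your deletion, since washing and starvation can also bypass a holin, so also follow stationary cultures in their own medium, without Triton, for 48 to 72 hours. Include the complemented strain.
- Measure OD alongside supernatant PepX, expressed as a percentage of the activity in a fully disrupted sample.
- If the holin belongs to an inducible prophage, try mitomycin C at about 1 µg/mL at OD 0.2 to sharpen the difference.

If PepX differs while OD still overlaps, probably too few cells lyse to shift turbidity, or they leak without disintegrating. In that case, report PepX release as your phenotype.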